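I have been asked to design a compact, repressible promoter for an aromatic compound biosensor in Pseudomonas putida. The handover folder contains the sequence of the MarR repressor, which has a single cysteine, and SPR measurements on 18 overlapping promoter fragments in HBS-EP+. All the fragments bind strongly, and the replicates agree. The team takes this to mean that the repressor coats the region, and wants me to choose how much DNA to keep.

My design depends on where the repressor really binds, and these data cannot tell me yet. The buffer lacked reductant, so that lone cysteine may have tied dimers into heavier assemblies that register on every fragment. Such an artifact could replicate perfectly well.

Before ordering constructs, I will pre-reduce the protein and rerun the fragments with fresh 1 mM DTT in the sample diluent and running buffer. Everything else stays fixed. Less protein, extra salt or competitor DNA might shrink the signals, but would leave oxidation untested and could erase a weak operator signal.

If only a few fragments still bind, oxidation was probably concealing the site. I will shorten and align those fragments, then build the promoter around the sequence they require.

Nobody knows how common this problem is, so I also want a nonreducing gel of reduced, untreated and peroxide-treated protein. Larger species that vanish with reductant would support the explanation. If DTT makes no difference, I will look into electrostatic binding, aggregation and sticking to the surface before designing anything around coating.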